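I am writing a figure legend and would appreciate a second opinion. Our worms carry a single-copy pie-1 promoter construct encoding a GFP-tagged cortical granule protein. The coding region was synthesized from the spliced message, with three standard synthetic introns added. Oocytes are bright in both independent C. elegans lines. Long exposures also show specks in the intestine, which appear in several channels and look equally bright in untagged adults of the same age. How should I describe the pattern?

Your coding region came from the spliced message, so none of the gene's own introns are in the construct. That matters because a germline promoter driving a genomic fragment can also give intestinal expression, possibly through GATA-factor sites in the retained introns. You have no such sequence to scan or replace, and the usual prediction from the promoter and any translational control applies.

The specks behave like ordinary gut granules. They show up in several channels, and worms without GFP have them too. Finish with the routine measurement: outline the intestine in images taken at identical settings, subtract the untagged mean, and check that the remainder lies within the spread of the controls. Any construct can be misexpressed for other reasons, but nothing you describe points that way.

With that number in hand, write that the fusion is detected in oocytes in two independent lines and that the intestinal specks are autofluorescence. Put an untagged animal beside the tagged one, displayed with the same contrast, and go ahead with the figure.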